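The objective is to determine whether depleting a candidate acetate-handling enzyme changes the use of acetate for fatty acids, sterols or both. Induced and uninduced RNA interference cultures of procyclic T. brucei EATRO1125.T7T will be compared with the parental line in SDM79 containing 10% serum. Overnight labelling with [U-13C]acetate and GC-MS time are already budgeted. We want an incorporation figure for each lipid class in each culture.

The primary outcome will be incorporation of [1-14C]acetate. Carbon-13 GC-MS cannot supply the fatty acid comparison, because even parental cells show no clear enrichment there under these conditions. With carbon-14, they incorporate acetate into fatty acids and sterols at similar rates, on the order of 10 nmol per hour per 10^8 cells. Relying on enrichment could therefore hide a real loss of fatty acid labelling behind two flat readings.

Each incubation will contain 10^8 cells in 5 ml of medium with 10 µCi of tracer and 4 mM acetate, and will last 16 hours. Glucose, threonine, leucine and proline will each be held at 4 mM. Parental and uninduced cells will accompany the induced cells every time, because rates shift considerably between experiments.

Lipid extracts will be split into equal halves and dried. The fatty acid half will be transesterified in 40:1 methanol and sulfuric acid at 80°C for one hour, cooled, diluted with water and extracted with hexane. The sterol half will be taken up in 2:1 chloroform and methanol. Recorded fractions of each will be run on separate thin-layer plates, and band radioactivity will be quantified.

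The rate in nmol per hour per 10^8 cells will be calculated as 2D / (S × f × t × N). Here D is band dpm, S is dpm per nmol of total acetate in the medium, f is the fraction of that half loaded, t is hours and N is cell number in units of 10^8. This measures retained acetate label and excludes synthesis from other precursors.

The GC-MS allocation will be used to identify endogenous sterols, with imported cholesterol expected to stay unlabelled. Flat fatty acid enrichment will be recorded as below detection. We will judge the enzyme's effect from the carbon-14 rates relative to the controls in the same experiment.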